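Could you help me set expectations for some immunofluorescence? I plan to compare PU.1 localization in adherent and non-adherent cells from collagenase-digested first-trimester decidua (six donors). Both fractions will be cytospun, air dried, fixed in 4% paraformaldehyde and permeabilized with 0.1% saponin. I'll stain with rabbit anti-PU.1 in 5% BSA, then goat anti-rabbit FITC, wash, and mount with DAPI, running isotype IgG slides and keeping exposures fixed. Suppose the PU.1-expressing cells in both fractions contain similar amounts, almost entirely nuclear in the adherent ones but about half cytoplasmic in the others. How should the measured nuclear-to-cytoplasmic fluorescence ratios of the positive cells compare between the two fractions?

The main thing I'd question is whether the antibodies can reach the nucleus. Saponin acts on cholesterol-rich membranes, opens the nuclear envelope less reliably than Triton, and is partly reversible once washed out. In cells fixed intact, that could hide nuclear PU.1. Your cells, however, are flattened and air dried before fixation, which itself disrupts membranes and generally lets antibodies in. Access could still be incomplete, but a shared loss of nuclear signal would lower both ratios while preserving their order. To erase the difference, nuclear staining would have to fail almost completely or be much worse in the adherent cells. A parallel slide treated with 0.1% Triton would check this cheaply.

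Cytoplasmic background is the other concern, since decidual macrophages carry Fc receptors and autofluoresce in the FITC channel, and the secondary could bind nonspecifically. If the adherent fraction is richer in macrophages, this would narrow the gap. To close it, though, their cytoplasmic background would have to rival the specific nuclear signal. That is unlikely with a working antibody, and it would be obvious on your isotype slides, which receive the same secondary. Subtract that background separately for each fraction.

Cell shape also affects the number, because the same amount of protein looks brighter in a thin rim of cytoplasm than across a large cell. Cytospinning both fractions removes much of the difference in spreading, and integrating intensity over each compartment handles most of the remaining size effect.

You should therefore see a clearly higher nuclear-to-cytoplasmic ratio in the adherent cells. With background-subtracted integrated intensities, I'd roughly expect several-fold or more in the adherent fraction and around one in the non-adherent fraction. The latter may read somewhat higher because cytoplasm overlying the nucleus is counted as nuclear, but the direction should hold.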